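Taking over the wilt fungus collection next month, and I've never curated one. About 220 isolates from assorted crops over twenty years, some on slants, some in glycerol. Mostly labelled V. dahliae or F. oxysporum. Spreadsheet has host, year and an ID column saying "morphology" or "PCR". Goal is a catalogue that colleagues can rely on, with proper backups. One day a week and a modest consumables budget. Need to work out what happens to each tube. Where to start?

Start with an inventory, then rescue before identifying, since names can wait and drying slants cannot.

1. Give each isolate a permanent number, recording every tube's location and condition.
2. Revive about 20 weekly on PDA, oldest slant-only isolates first. Scrape frozen glycerols without thawing. Try failures in broth before writing them off.
3. Check morphology and single-spore, minimising subculturing.
4. Store duplicates in 15 to 25% glycerol at −80 °C in separate freezers. Dried colonised filter paper at −20 °C is a cheap alternative.
5. Treat names as provisional, even "PCR" ones, since the V. dahliae primers Df/Dr can also amplify the lookalike Gibellulopsis nigrescens. As funds allow, sequence TEF1 for Fusarium and ITS plus actin for Verticillium, starting with oddities and frequently requested isolates, and compare with authenticated references.

Catalogue the evidence and date behind each name, and keep the original tubes until the backups have regrown.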